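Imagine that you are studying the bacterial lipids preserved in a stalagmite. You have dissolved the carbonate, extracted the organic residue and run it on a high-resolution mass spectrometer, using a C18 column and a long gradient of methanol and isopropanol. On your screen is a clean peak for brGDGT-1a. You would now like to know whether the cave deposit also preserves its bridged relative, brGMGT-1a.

Most of us would look several minutes earlier, as we do for bridged isoprenoids, and we could miss it entirely. For reasons still unknown, this branched compound can run slightly late. So pull up m/z 1019.994 and look first for twin peaks in the minute following brGDGT-1a, then check elsewhere. Fragment whatever you find: brGDGT-1b shares that mass but drops a whole chain easily, which the bridged molecule resists. We know this timing from only one method, so test it on your column with an extract known to contain the compound.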